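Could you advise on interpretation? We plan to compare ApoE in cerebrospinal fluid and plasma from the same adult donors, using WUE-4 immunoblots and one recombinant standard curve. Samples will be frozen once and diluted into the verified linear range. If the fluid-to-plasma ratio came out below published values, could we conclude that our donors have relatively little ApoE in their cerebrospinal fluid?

Saturation is the usual worry, but your dilutions deal with that. I am more concerned that protein made in different tissues is being measured through one site. Wherever access to a site differs, the more obscured sample reads low. Reporter staining in fixed brain can thus overlook expressing astrocytes, probably because fixation hides what the antibody recognises.

Cerebrospinal ApoE is generally more sialylated than plasma ApoE, so it could be similarly overlooked, lowering your ratio.

In liver cultures, WUE-4 underestimates sialylated ApoE despite SDS-PAGE and recombinant standards, possibly through masking. To see whether your fluids are affected, incubate matched aliquots of both with neuraminidase or buffer for an hour at 37°C, then blot them together. Make sure that further enzyme adds no signal, and calculate the ratio from digested samples before drawing any conclusion.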